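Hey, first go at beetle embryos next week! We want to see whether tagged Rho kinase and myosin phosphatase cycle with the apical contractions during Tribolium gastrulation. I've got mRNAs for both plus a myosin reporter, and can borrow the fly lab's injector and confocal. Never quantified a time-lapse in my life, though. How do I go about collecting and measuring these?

Start with the myosin reporter alone to get healthy, pulsing embryos, then pair it with Rho kinase or phosphatase in separate batches, using distinct colors. Measure small patches within cells, since phosphatase can gather at myosin pulses from the surrounding cortex while its whole-cell average stays flat.

Collect eggs on fine flour for an hour, then age them two to three hours at 30°C so they are still syncytial. Dechorionate gently in dilute bleach, rinse well, line them up on a coverslip and cover with halocarbon oil. Practice first, as fly bleaching conditions can be too harsh. Try capped, polyadenylated mRNA at 0.5 to 1 µg/µl each, spun down to prevent clogs, and inject 30 to 50 embryos. Use the lowest visible dose, because both regulators can alter contraction. Keep them humid, with uninjected controls for health and single-label controls for bleed-through.

Check from about eight hours after laying, and start when the germ rudiment condenses, before the serosa covers it. Mount plenty so some have that region facing the glass. With a 40x or 63x immersion objective, take five to eight apical slices 1 µm apart every 5 to 10 seconds for 15 to 20 minutes, switching channels by line. Keep temperature constant and laser power low, and avoid saturated pixels. Aim for at least five good embryos per pairing.

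In Fiji, project the apical slices and subtract background. Looking only at myosin, place circles about 2 µm wide on 10 to 20 pulses per embryo, then use Multi Measure in the ROI Manager to read both channels over time. Divide each trace by its mean, align on the myosin peaks and average, with randomly placed circles for comparison. A cycling protein will show a consistent rise or dip, possibly delayed. Treat embryos as your replicates.

Finally, outline a few cells through their pulses to confirm that they contract. If the edges are invisible, inject a batch with myosin plus a membrane marker. Phosphatase may behave differently in beetles, so compare each regulator's whole-cell mean with its circle traces. Cycling only in the circles suggests redistribution, while cycling in both suggests net recruitment to the apical surface, provided shrinking area doesn't explain the rise.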